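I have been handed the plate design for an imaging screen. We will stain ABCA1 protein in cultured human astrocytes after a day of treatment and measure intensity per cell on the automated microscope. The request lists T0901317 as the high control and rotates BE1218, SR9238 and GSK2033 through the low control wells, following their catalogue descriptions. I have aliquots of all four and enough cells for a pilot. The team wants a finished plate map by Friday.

If I copied that list onto the map, I could end up with a low control that raises ABCA1, distorting every score scaled against it. All three candidates are biphenyl sulfones called inverse agonists, yet BE1218 behaves as a partial activator of the ABCA1 reporter in astrocytoma cells, where the other two lower the signal. Support for this is narrow and earlier reports disagree, so I need my own answer for astrocyte protein.

The pilot therefore comes first. I will titrate each ligand in our screening medium beside vehicle and T0901317, starting at or below 1 µM. My score will be 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Only a ligand that is negative beyond replicate error at the screening dose earns a low control well. One that levels off between zero and the full response becomes an intermediate control.

I will check viability and ABCA1 transcripts too. TR-FRET for SRC1 coactivator recruitment to LXRβ would be useful backing, although full recruitment can accompany partial induction. The cells will determine the map.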